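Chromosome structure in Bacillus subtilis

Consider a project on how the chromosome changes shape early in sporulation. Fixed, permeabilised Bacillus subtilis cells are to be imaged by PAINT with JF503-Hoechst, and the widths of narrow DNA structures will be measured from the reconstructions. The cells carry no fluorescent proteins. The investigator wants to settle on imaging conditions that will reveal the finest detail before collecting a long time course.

The usual approach is to dilute the probe in PBS, since PAINT relies on transient binding and needs no switching buffer. Its flaw is that the solution can also affect brightness, and dimmer spots are located less precisely. In fixed E. coli, Tris with cysteamine (MEA) makes JF503-Hoechst brighter and cuts localisation uncertainty by about a third, while binding events last about as long. That is good reason to try it in B. subtilis, where the benefit should be checked before it is relied upon.

Begin with fixed, permeabilised, washed cells. The E. coli treatment, 0.5% Triton X-100 for 45–60 minutes, offers a starting point. Prepare fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, and adjust to pH 8.0 after adding the MEA. No oxygen scavenger is needed. Start the probe at 400 pM and increase it towards 800 pM, stopping before spots overlap.

Next, image the same cells in PBS and in Tris/MEA with identical probe concentrations and settings. Record 10,000–15,000 frames at 20–30 ms each, using highly inclined illumination at 1–5 kW/cm². Wash at least three times between buffers, and vary which comes first so that order is not mistaken for a buffer effect.

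Compare photons per frame, nearest-neighbour precision and event durations. Calculate the precision before merging, because it relies on repeated localisations of one molecule in successive frames. Merge consecutive localisations afterwards for the final images.

This comparison tests the whole recipe. Any gain could come from pH, salt, Tris or MEA, and crediting the thiol would require MEA-free Tris matched for pH and salt. Thiols can impair photoactivatable proteins, but these cells contain none. Adopt the complete recipe for the time course once it shows brighter, more precisely located spots with similar event durations.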